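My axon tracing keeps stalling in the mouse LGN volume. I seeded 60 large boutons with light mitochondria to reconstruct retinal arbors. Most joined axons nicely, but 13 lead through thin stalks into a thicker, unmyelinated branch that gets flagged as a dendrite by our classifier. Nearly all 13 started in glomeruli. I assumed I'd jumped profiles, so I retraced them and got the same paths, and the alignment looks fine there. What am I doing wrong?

Your tracing is probably right, and those 13 seeds are most likely dendritic terminals of local interneurons, called F2 profiles. They contain vesicles, can be large with fairly pale mitochondria, and sit in glomeruli, attached to their parent dendrites by thin stalks. Size and mitochondrial shade alone can pick up both these and retinal boutons. The resemblance may not hold in every preparation, so confirm it in yours.

The quickest check is to go through each seed's full depth looking for synapses onto it. F2 profiles commonly receive a synapse from a neighbouring retinal bouton and make one onto a relay dendrite, forming a triad when that retinal bouton contacts the same dendrite. Retinal boutons are essentially never postsynaptic here. F2 profiles also have sparser, more pleomorphic vesicles and symmetric outputs, although those features can be hard to judge at block-face resolution. Compare them with a few of your 47 axon-linked boutons.

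Then follow the thicker branch for 10 to 20 micrometres. Incoming shaft synapses, ribosomes and more stalked swellings support an interneuron dendrite. If it receives nothing and its boutons have round vesicles and asymmetric outputs, the classifier may have mislabelled an unmyelinated stretch of retinal axon. For unresolved cases, keep going until you reach myelin or a soma. I'd only suspect a tracing jump if an unmistakably retinal bouton, with its own parent axon, joins an unmistakable dendrite, in which case have a colleague trace the stalk blind from the other end.

Keep the confirmed F2 reconstructions, relabelled as interneuron, and reseed from the large boutons that synapse onto them, which are likely to be the retinal terminals you wanted. For future seeds, require no incoming synapses as well as pale mitochondria, plus round vesicles and asymmetric outputs where resolvable. Don't avoid glomeruli, since that would bias which retinal arbors you recover, and give the other 47 the same quick check, especially any with only a short length of axon traced.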